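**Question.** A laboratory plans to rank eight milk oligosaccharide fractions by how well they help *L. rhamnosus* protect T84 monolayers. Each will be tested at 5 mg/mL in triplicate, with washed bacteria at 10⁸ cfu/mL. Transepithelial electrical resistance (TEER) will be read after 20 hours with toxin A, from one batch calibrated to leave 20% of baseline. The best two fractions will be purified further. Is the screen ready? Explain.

**Model answer.** Variation in toxin potency would ordinarily be a concern, but one calibrated batch serves the entire screen.

The weakness is that every candidate is judged through a living partner supplied at a fixed, high density. When a population begins near its upper limit, good and poor supplements have little room to produce different amounts of growth. Any benefit that depends on that difference may be hidden. This is a likely partial explanation for the dose dependence here, though bacteria can also grow without protecting.

At 10⁸ cfu/mL, even the unfractionated oligosaccharides lose their protective effect with this strain. The fractions will probably all score poorly, so that noise picks the two winners and an active fraction is thrown away.

The screen should wait until the inoculum has been set. Synergy in this overnight assay is strongest around 10⁵ cfu/mL and is lost above 10⁷. Using the unfractionated mixture, test each tenfold step from 10³ to 10⁸ against toxin, with bacteria-only and oligosaccharide-only comparisons. Find where the combination most outperforms the two separate effects added together. Healthy TEER without toxin is no substitute, because overdosing may show only under challenge. Wells near pH 5 must stay in contention, since protective cultures become that acidic. Confirm the chosen inoculum independently, then rank the fractions at it.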